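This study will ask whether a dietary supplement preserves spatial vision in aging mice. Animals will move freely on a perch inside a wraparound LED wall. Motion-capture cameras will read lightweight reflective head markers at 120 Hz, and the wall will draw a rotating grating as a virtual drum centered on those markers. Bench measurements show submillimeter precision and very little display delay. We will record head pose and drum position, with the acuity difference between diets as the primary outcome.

Each recorded movement will reflect both the grating's rotation and any reaction to the drum being repositioned. Fast repositioning expands part of the pattern, which may alarm a mouse as an approaching object would. Its response repositions the drum again, so precise hardware can sustain agitation that masks following.

We will therefore add lag on purpose. The drum's center will be the running mean of 80 position samples, about 0.7 seconds, initialized with the first valid sample. Grating rotation and the head angles used for scoring will skip this averaging.

Because support for this setting is observational and comes from other hardware, live pilot sessions will determine the final window. We will inspect the logs for repeating sequences of shift, jerk and shift, and widen the window until they cease. It will then be frozen for both diets and rechecked after any software or timing change. We will report head-to-center offset divided by wall distance as the approximate spatial frequency error.

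Each animal's acuity will be the half-maximum point of a logistic fitted to the falling side of its following scores, after subtracting stationary-grating scores.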